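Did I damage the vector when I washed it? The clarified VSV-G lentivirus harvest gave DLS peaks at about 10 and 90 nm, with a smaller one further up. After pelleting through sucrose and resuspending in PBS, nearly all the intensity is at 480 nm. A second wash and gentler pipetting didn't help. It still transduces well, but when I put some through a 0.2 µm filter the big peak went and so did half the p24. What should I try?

Probably not, since it transduces well. Washing removed the serum proteins (your 10 nm peak) that keep VSV-G vector dispersed, so it most likely stuck to itself. Losing half the p24 on filtration fits that, though membrane binding can contribute.

- Add 10% serum to a diluted aliquot, keeping pH below 7.4. The 480 nm peak should shrink. Serum scatters too, so run a serum-only blank and confirm that more p24 passes the filter.
- Skip the second wash, which strips more protein.
- Pellet once at about 50,000 × g for 2 hours, soak overnight at 4°C in buffer with 5% sucrose, then resuspend gently.
- If serum doesn't help, DNA may be bridging particles. Treat half the next harvest with Benzonase (50 U/mL, 2 mM MgCl₂, 30 minutes, 37°C) and compare size and filtered p24 recovery.
- Tangential flow or 100 kDa ultrafiltration avoids pelleting, but clusters may still form as serum is removed.

For cell work, retiter and use this batch unfiltered, since the clusters hold much of your vector.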